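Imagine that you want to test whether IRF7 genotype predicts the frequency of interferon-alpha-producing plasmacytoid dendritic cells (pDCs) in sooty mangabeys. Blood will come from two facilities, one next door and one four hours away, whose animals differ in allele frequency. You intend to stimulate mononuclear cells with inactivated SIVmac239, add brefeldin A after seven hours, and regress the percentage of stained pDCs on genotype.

Question 1. Why might this design mislead you about genotype?

Alleles common at the distant facility will be linked to longer handling. A few hours' delay may greatly reduce mangabey pDC responsiveness, an effect supported so far just by anecdote. Travel time could therefore pass for a genetic defect.

Question 2. How should the assay be run?

Isolate and stimulate promptly at each facility, with matching handling times. Add brefeldin A at 10 µg/ml around hour two, and stain at hour 18 alongside unstimulated controls. Mangabey interferon-alpha mRNA climbs several hundredfold within two hours and then drops, and the drug cannot trap protein already released. Early blocking seems to find more responding cells, though this too awaits careful confirmation.

Question 3. What should you do if one genotype stains weakly?

Split draws from several animals of each genotype between immediate and four-hour-delayed processing, then block each portion at two, four or eight hours. Look for increased staining without increased background. Accept an association only if it persists in promptly processed cells at the best block time, after accounting for facility and relatedness.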